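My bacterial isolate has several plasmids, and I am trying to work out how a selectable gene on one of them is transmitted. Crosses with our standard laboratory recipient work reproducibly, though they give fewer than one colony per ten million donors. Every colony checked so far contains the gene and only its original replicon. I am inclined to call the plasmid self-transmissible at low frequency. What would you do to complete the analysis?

I would change the recipient before checking more colonies. When a marker seldom crosses, one strain may yield one product while another yields something quite different. Matching species or recA status is no protection. Laboratories disagree on how general this is, so treat it as something to test with your donor.

Use three counterselectable laboratory lineages side by side, with about four independent donor cultures shared among them. Score 20–30 colonies from each lineage for the gene and every replicon, without pooling the results. Compare plasmid sizes and digests with the donor's to spot insertions and fusions.

Move each kind of product by transformation into a single plasmid-free background. From there, measure transfer to a common recipient and to the original one. A steep increase suggests that an uncommon rearrangement created an efficiently conjugating plasmid. No detectable transfer suggests a missing helper.

Your lone replicon fits a helper that stayed behind or was lost. Try the original plasmid alone, with the candidate helper, and with a transfer-defective version. Success only with the intact helper shows dependence. State your detection limits.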